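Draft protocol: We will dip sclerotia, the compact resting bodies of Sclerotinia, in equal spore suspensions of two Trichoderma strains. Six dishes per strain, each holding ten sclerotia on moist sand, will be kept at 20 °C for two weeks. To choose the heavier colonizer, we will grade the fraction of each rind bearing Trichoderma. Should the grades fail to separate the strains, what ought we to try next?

Comments: These grades describe the shell of a solid object. Objects with similar shells can differ greatly inside, and grading more of them won't expose what the method cannot see.

In plate cultures, Trichoderma can grow below the host's surface or more thickly across the same area, leaving coverage blind to real differences. I suspect the same here, with the rind concealing internal hyphae, so tied grades could cost you the better strain. That needs checking, by measuring Trichoderma DNA in whole sclerotia.

1. Pool each dish's sclerotia, retaining attached mycelium and leaving the sand. Keep spares intact.
2. Weigh, freeze and grind each pool, and extract a weighed portion.
3. Run absolute qPCR for a Trichoderma-specific target of equal copy number in both strains. Test for inhibition, and include untreated sclerotia and freshly dipped ones as baselines.
4. Compare log10 copies per pool, noting sporulation because spores also count. If DNA differs where grades don't, section the spares to look for denser or buried growth.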